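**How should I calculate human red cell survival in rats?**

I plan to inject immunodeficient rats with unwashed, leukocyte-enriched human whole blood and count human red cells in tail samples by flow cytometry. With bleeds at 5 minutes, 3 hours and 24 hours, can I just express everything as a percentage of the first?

**Best answer:** That is risky. In NSG mice given this material, tail-sample frequencies can climb for 2–4 hours, pushing apparent survival above 100%. Trapped cells may return, or the first bleed may undercount. Rats might differ, so check a few at 2, 5, 30, 120 and 240 minutes.

Leukoreduced packed cells decline without rebound in those mice, although some are gone by 5 minutes, so that bleed still isn't full recovery. Report raw frequencies beside your normalized values, and if your pilot curve rises, try leukoreduced cells first.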